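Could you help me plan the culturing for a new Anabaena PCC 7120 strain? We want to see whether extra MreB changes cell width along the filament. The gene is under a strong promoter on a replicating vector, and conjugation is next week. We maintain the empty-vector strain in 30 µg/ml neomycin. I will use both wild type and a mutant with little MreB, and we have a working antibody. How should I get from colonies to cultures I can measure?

Plan around roughly 2 µg/ml neomycin, one fifteenth of your routine dose. A strain overproducing a shape protein may survive long term at only about a tenth of what the empty-vector strain tolerates. The likely reason is that heavy selection enriches cells with more plasmid copies, which then make a lethal amount of protein.

1. Include low-dose plates when you select exconjugants. This is a precaution, as suitable plate doses are not established.
2. Start your liquid stocks near 2 µg/ml. Alongside them, test 30, 15, 7.5, 3.8, 1.9 and 0.9 µg/ml.
3. Give each host its own series. The mutant begins with less MreB and may tolerate more selection.
4. Grow plasmid-free cells at every concentration to learn which doses still select.
5. Take all cultures through several transfers. Do not shorten this step, because a first flask can flourish at around four times the sustainable dose. Each time, pellet a sample and look for blue or pink supernatant, which shows that broken cells have released phycobiliproteins.
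6. Choose a concentration that gives repeated growth, no lysis and a retained plasmid. If plasmid-free cells also survive there, work with early passages and check the plasmid often. Do not raise the dose into the range that causes lysis.
7. At the chosen dose, compare MreB with the empty-vector strain by immunoblot. Detecting the plasmid does not show that the protein is elevated.
8. Measure widths against controls grown at that same low concentration.

The basis for this plan is limited to culture observations in Fremyella diplosiphon, mainly with BolA and kanamycin, and copy number was not measured. Your threshold could differ, and if extra MreB proves harmless you may need no reduction. The serial transfers will tell you.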